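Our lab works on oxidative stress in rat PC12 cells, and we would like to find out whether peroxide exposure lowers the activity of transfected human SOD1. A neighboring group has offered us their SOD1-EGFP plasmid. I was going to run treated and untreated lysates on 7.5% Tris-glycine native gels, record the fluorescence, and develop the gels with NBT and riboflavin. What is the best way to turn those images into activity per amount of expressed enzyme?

Pale bands form wherever a dismutase removes the superoxide that would otherwise darken NBT. Rat SOD1 therefore makes a band too, although your fluorescence scan will never show it. If it overlaps the fusion, you measure both enzymes' activity over the fluorescence of just one, and damage to the rat enzyme could be mistaken for damage to yours.

With mouse cells on these gels, SOD1-EGFP sits too near the endogenous band to quantify, while SOD1-tdTomato separates adequately. I would start with tdTomato and borrow the EGFP plasmid for microscopy or denaturing blots. However, that evidence is qualitative and comes from one mouse line, so test separation in PC12 first.

Run untransfected lysate and an inactive fusion, such as G85R, beside wild type. Neither control should produce clearing at the fusion positions. If one does, vary gel strength or running time. Pool and replate transfected cells after six hours so that treatment groups start alike. At a loading linear for both signals, divide background-subtracted fusion clearing by its fluorescence, using identical species and excluding rat SOD1. Compare treated with untreated samples within a gel.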